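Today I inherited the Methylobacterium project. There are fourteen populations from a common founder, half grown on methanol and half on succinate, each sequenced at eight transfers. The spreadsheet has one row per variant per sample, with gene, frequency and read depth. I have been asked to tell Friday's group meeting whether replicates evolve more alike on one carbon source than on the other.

I could pool each population's genes and take intersection over union, the Jaccard index. But every private gene with a one-off call would pad the union, and I might end up ranking substrates by their fleeting variants. Would a frequency floor save me? It wouldn't catch a brief spike. Subtracting random overlap would leave the padding too.

So I need two answers, one using everything and one using mutations detected at two or more transfers in the same population, whether or not they fix. I'll clear out founder, synonymous and low-frequency calls, then count detections before merging into genes, or unrelated hits will look continuous.

For each version I'll compare mean within-substrate similarity and shuffle population labels, as the pairs are dependent. I'll also plot discarded genes against substrate, depth and batch. If the lower-scoring substrate sheds more and catches up, transients are the likely explanation. I can't predict how much they matter here.

Friday's slide gets both effect sizes, with claims of lasting change tied to the filtered one. I should also try reinstating abundant newcomers from the last sample.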